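Porous culture inserts are meant to test whether cells exchange lipid without touching. They can miss transfer that unfiltered donor medium reveals, possibly because large lipid carriers cannot pass the pores. Contact then appears necessary when it is not.

Kidney stone cultures can also be falsely negative. Brief grinding probably leaves microbes trapped in fragments, whereas bead beating can release enough to grow. In both methods, obstructed passage imitates absence.

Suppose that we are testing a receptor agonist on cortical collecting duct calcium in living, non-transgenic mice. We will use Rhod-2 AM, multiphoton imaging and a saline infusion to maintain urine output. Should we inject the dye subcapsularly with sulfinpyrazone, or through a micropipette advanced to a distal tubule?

This measurement also requires something to traverse a barrier, and a failed crossing gives a convincing negative. The dye is the lipid cargo, while duct cells, like the stone's microbes, lie embedded. Subcapsular delivery labels proximal tubules and leaves ducts nearly blank, probably because little dye arrives. Sulfinpyrazone, which inhibits export, brings no rescue. An active agonist could be discarded.

Take the micropuncture route, which bypasses tissue that we cannot pulverise. Begin with about 10 µM dye, infused slowly into the tubule or adjoining interstitium, and inspect duct cytoplasm for labelling after 30 minutes. With urine flowing, expect some cells to oscillate to roughly triple their resting fluorescence before treatment. Measure peak frequency and mean signal over equal periods before and after dosing, and compare with vehicle.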